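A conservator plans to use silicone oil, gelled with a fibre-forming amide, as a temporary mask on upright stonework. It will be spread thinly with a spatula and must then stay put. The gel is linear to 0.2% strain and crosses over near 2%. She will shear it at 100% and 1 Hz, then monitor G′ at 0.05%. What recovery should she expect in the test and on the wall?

One might fear that monitoring will itself disturb healing, but 0.05% lies well inside the linear range. The more consequential detail is that the test and the job inflict different amounts of damage. Two treatments can both make a solid flow while leaving very different amounts of structure from which to recover. Once both count as liquid-like, that label cannot tell them apart.

Here the gentler treatment is the rheometer's. A strain of 100% moves one face of a layer sideways by just the layer's thickness, whereas a spatula travels many times the thickness of the film. Much of the network probably survives the first and reconnects, while fibres badly broken by the second cannot readily rebuild. She could thus approve a mask that later creeps down the stone.

A gel of this kind can flow at fifty times its crossover and regain nearly all its stiffness, yet recover only around a tenth after 700%. The size of that gap is not well established, but seeing G″ above G′ is no proof of destruction. To obtain her own figures, she should run separate fresh samples at 100% and 700%, each for three or four cycles of 10 minutes' breaking and 50 minutes' rest, lengthening the rest for both if G′ is still rising. She should express recovery against the initial G′, confirm any low value with roughened plates, and judge the mask chiefly by the 700% result.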